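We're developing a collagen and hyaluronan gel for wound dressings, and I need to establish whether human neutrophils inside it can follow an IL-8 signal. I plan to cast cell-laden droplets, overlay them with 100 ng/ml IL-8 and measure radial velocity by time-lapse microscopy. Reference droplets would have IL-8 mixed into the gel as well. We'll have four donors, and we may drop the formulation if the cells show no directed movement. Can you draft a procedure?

Don't reject the gel merely because test and reference droplets look alike. In plain bovine collagen droplets, human neutrophils drift slightly outward even when gel and medium receive equal IL-8. Your blend may behave similarly, though that needs checking, and subtracting the reference could then hide weak guidance.

The source of the drift is uncertain. Adsorption to collagen could set up a real gradient, so that subtraction removes chemotaxis. Droplet shape or aligned fibers could instead steer moving cells without a gradient, so that subtraction is appropriate. Cells without attractant barely move and cannot decide the matter. The procedure below is a practical way forward, with no proof that it measures chemotaxis more accurately.

1. Cast four groups from each donor's cells. Put 100 ng/ml IL-8 in the overlay alone (gradient), gel and overlay (uniform), gel alone (reversed) or neither (baseline). Keep gelation time constant.
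2. Record for 20 minutes from the moment you add the overlay, using matching frame intervals and analysis windows.
3. Compute speed as path length over time, and outward velocity as the mean change in distance from the droplet center over time.
4. Use uniform versus baseline speed to establish whether IL-8 stimulates movement.
5. Base your judgment of direction on the baseline and reversed groups, and tabulate uniform drift separately. The reversed group is the key addition, because an outward bias cannot account for cells heading inward.
6. Compare gradient, uniform and baseline outward velocities donor by donor. You will learn how much drift your gel has, but not why. If it is always negligible next to the gradient response, subtract as planned. Otherwise, supply both gradient minus baseline, which may exaggerate guidance, and gradient minus uniform, which may undercount it.

Pass the formulation if the gradient response is clearly greater than uniform drift at similar speeds. If passing hinges on the control chosen, pass it only with consistent inward movement in reversed droplets. Without that reversal, record chemotaxis as unresolved and do not discard the formulation on this assay alone.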